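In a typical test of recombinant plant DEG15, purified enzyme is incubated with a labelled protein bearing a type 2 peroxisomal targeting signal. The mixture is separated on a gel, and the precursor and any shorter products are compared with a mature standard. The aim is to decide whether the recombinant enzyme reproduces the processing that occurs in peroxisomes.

Most people would begin with glyoxysomal malate dehydrogenase precursor, because it is readily cleaved. Consider, however, where its product comes from:

Mature product = product of specific processing + product of general proteolysis.

This precursor's sensitive junction can make the second term large when the first is zero. Subtracting an inactive-mutant control removes the contribution of contaminants, but leaves DEG15's own general activity. Adding calcium and calmodulin cannot guarantee the first term either, since soluble bacterial enzyme may remain nonspecific in their presence.

The remedy is to shrink the second term by changing substrates. Thiolase and glyoxysomal citrate synthase precursors are not readily matured by that general activity. Incubate each with fresh enzyme, 10 µL plus 10 µL, at 30°C for three hours and overnight, in 2 mM calcium with calmodulin or in 2.5 mM EDTA/EGTA. Require distinct mature products from both, absent from buffer and inactive-enzyme controls, even if every batch then fails. Because these conditions are not established for native processing, verify them with plant-derived dimer where available.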